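Co-transfection is meant to put several genes to work in the same cell. You premix the plasmids and use one fluorescent marker to find the successes. But with three or more plasmids, many marked cells lack detectable expression of at least one. We don't know why.

Retrograde tracing is meant to mark neurons by where their axons go. In the developing mouse cortex, a small injection into the descending pathway leaves the earliest-born group unmarked. Sort cells by elimination, and that whole cohort gets the wrong identity.

What unites these is an unchecked belief that the treatment took in every intended cell.

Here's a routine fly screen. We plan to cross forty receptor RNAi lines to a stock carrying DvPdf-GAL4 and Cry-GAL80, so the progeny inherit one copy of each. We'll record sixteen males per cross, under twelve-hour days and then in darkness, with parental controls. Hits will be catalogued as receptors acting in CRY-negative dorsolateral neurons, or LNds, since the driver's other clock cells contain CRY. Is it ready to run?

Look at that word "since". We're treating CRY as a guarantee of repression, much as one plasmid vouched for the rest. And if the failures fall in one subtype, as with the tracer, more flies won't average them away. Every cross will carry the same unintended knockdown, and receptors acting there will be catalogued under LNds.

So it isn't ready. One Cry-GAL80 copy blocks this driver in the CRY-positive LNd and the fifth small ventrolateral neuron, but the four PDF-positive small ventrolateral neurons go on expressing, though they contain CRY. Probably their GAL4 exceeds what the GAL80 can bind. Add Pdf-GAL80 to the stock, or try a second Cry-GAL80 copy, whose success isn't assured. Cross to GFP, stain for PDF and CRY, and compare siblings without repressor. Start the screen when the PDF cell bodies and dorsal projections are dark and the CRY-negative LNds are still green.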